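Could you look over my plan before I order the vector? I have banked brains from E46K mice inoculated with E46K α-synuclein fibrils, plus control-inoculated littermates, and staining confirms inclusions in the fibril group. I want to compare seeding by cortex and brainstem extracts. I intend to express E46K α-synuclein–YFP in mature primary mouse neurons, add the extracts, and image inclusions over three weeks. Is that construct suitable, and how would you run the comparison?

Go ahead with the matching E46K construct you planned. Such a reporter can miss these seeds in rapidly dividing cells like HEK293T, apparently because slow aggregates are diluted faster than they grow. That is the setting in which adding A53T to accelerate aggregation is useful. Your reporter will be in mature neurons, which do not divide, so aggregates can accumulate throughout the three weeks and that reason for a second mutation does not apply.

Run the comparison in the ordinary way. Prepare both regions identically, load equal amounts of total protein, and use a short dilution series to find a dose that the neurons tolerate and that does not saturate the signal. Include the corresponding regions from your control littermates, with one inclusion-rich extract as the routine positive control.

Image at fixed intervals with the same settings, and divide total inclusion fluorescence by the number of living reporter-expressing neurons. Compare each region with its own control before comparing cortex with brainstem. Repeat across independent neuron preparations, and treat each donor mouse as the biological replicate.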